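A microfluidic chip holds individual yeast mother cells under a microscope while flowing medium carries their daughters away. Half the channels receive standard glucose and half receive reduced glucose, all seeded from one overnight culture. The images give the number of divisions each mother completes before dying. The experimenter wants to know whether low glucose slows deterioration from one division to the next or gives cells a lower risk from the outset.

One would ordinarily fit Gompertz hazards, a·exp(bt), over divisions t and test Δb. Subtracting the arms' log hazards gives log HR(t) = Δlog(a) + Δb·t. The overall benefit roughly fixes this at L near a typical lifespan T, so Δb ≈ (L − Δlog(a))/T.

Thus any culture-specific disturbance of relative early mortality changes Δb even when L repeats, and one culture's standard errors omit that variation. Report the hazard ratio, fit independent cultures separately, and classify only when Δb and Δlog(a) recur in sign and size. The algebra cannot predict how much cultures differ.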